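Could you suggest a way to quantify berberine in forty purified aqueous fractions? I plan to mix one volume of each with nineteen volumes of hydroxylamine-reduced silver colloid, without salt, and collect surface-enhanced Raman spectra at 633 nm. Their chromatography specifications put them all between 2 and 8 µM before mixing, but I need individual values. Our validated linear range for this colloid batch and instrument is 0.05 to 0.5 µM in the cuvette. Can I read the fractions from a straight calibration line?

Yes, a straight line is appropriate for these fractions.

Direct reading becomes unsafe when a sample might lie on either side of a signal maximum. Berberine on this type of colloid, with no aggregating agent, can give its strongest signal near 1 µM and much less at 10 to 100 µM. A sample of unrestricted concentration would therefore need closely spaced dilutions before you could interpret it.

Your fractions are independently bounded. Mixing dilutes them twentyfold, to between 0.1 and 0.4 µM, which is below that maximum and inside your validated range. Each intensity therefore has only one admissible concentration.

1. Prepare a water blank and aqueous standards spanning 1 to 10 µM. After mixing, the standards will cover your validated 0.05 to 0.5 µM.

2. Add one volume of each standard, blank or fraction to nineteen volumes of fresh colloid. Use the validated batch throughout.

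3. Record every spectrum at the delay after mixing used in your validation. Berberine signals fade by different amounts at different concentrations, so unequal waiting can distort the line. Keep your 633 nm excitation and acquisition settings, since those are the conditions for which your range holds.

4. Integrate one resolved band, such as 1242–1308 cm⁻¹, treating the baseline identically in all spectra.

5. Fit band area against the concentration in the cuvette, and apply your usual calibration acceptance checks.

6. Calculate each cuvette concentration as (area − intercept)/slope. Multiply by twenty to obtain the concentration in the original fraction.

Whatever causes the loss of signal at higher doses, your samples do not reach those doses, and a dilution series for every fraction would resolve no ambiguity. Measure all forty at the planned mixing ratio and report their values from the line.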